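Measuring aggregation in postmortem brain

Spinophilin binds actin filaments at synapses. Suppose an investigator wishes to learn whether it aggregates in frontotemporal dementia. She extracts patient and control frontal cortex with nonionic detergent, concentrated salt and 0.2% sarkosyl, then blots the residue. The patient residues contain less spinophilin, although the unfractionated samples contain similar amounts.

Her result leaves aggregation unresolved. Actin survives such treatment, probably with its partners attached, so a shrinking functional pool can outweigh a growing aggregated one. She needs a harsher series of cold washes, collecting the pellet after 0.5% Triton, 1.6 M sucrose with Triton, a 16-hour DNase digestion in 1 M NaCl, and 0.5% sarkosyl. That residue becomes informative once blots show actin gone and a known aggregate retained. Because evidence for this masking is sparse, she should compare both preparations from each brain.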